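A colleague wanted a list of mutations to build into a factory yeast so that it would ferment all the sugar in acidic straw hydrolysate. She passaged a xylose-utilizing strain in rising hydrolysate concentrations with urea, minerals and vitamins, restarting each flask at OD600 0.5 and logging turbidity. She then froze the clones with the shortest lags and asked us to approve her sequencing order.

Our review advises holding the order. Her regime can favor tolerant clones that stop growing before they reach xylose, so their genomes may lack the changes she needs. She should measure their leftover xylose in hydrolysate. If much remains, she should evolve most lines with 10 g/L yeast extract, restarting at OD600 0.1 or below, because heavy inocula survive without adapting. Richer cultures probably grow far enough for xylose use to be selected. Only some keep that ability on minerals, so she should screen in concentrated factory medium and sequence the clones that finish the sugar there.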